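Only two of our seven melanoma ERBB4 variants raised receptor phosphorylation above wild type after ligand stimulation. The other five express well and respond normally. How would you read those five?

If you used overnight starvation and a short ligand pulse, I'd read them as undetermined. Activating ERBB4 variants can match wild type in that assay yet exceed it after days of growth factor deprivation. Some may well be passengers, since melanoma has a very high UV mutation burden and ERBB4 is a large gene. Normal expression and ligand response argue against substantial loss of function.

I'd retest early-passage lines under prolonged deprivation. In MCF10A, use eight days without EGF, keeping 10% serum and the other supplements, with and without 50 ng/mL NRG1 throughout, then blot phospho and total ERBB4. In other cells, choose the duration from a time course. Include a known activating variant such as S303F, and trust negatives only if it separates from wild type.

You could also be missing higher basal activity or greater ligand sensitivity, since a saturating dose brings wild type up to the same ceiling. Look at your unstimulated lanes, normalised to total ERBB4, using a longer exposure if needed. Then try starved cells with 0, 0.1, 1, 10 and 100 ng/mL NRG1 for ten minutes, adding a two-hour point to catch slow shutoff. Keep expression modest, because overexpression raises the wild-type baseline.

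A variant could also change downstream output without changing overall phosphorylation, so probe the same lysates for pAKT, pERK and pSTAT5. Context matters as well. An effect may need ERBB2 or a particular isoform, as only JM-a is readily cleaved and only CYT-1 has the direct PI3K docking site. I'd pursue those possibilities only for variants that recur across tumours or sit in the kinase domain or at a dimer interface.

Put all seven through a parallel growth assay in the same deprivation media. Include wild type, empty vector and a kinase-dead control. This also tests whether the extra phosphorylation in your two hits has any consequence. Because transformation depends on cell type, retest negatives in a second model, such as IL-3-independent Ba/F3 growth with and without NRG1, or soft agar growth in a melanocytic line if lineage matters to your claim.

If the five match wild type throughout, across three independent experiments, I'd report them as likely passengers and concentrate on the other two. For now, write "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".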